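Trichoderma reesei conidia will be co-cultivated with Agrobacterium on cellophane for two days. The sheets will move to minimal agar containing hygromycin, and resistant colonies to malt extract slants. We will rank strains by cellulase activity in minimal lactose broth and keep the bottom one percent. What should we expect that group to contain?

Comments: The draft withholds nutrients while possible suppliers remain present, and an unnoticed supply hides a need. Similarly, a purified binding protein can seem indifferent to its ligand, probably because it still holds some from the cells that made it.

Here, bacteria and untransformed hyphae might sustain auxotrophs, which would later starve and be mistaken for cellulase mutants. In Fusarium, such selection can recover strains that barely grow alone on minimal medium, although feeding is unproven. Suspect the same in Trichoderma, with any survivors concentrated in your bottom group, and test it:

1. Obtain bacteria-free, single-spore isolates on malt extract.
2. Spot equal numbers of washed spores separately on rich, minimal and lactose media, and compare with the parent after a week.
3. Where only rich medium supports good growth, test whether amino acids, vitamins or nucleobases restore biomass and cellulase.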